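Fragile partnerships can break during sample preparation and then look as though they never existed. I've been reading about two examples. A yeast protein can form visible foci under mild heat, yet be missing when stress granules are spun down, probably because it lets go during lysis. Sturdier marker proteins stay put, so nothing seems wrong.

Likewise, two proteins that attract through opposite charges can leave a gel filtration column separately. Salt weakens their grip while the run dilutes them and draws them apart. Either procedure reports only what withstands it.

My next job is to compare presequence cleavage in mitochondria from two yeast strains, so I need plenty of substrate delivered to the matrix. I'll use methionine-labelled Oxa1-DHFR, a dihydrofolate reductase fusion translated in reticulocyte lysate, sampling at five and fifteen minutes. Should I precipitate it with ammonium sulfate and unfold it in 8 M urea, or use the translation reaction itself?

The first choice sends my substrate through a step that noncovalent companions are unlikely to survive. That step is my equivalent of lysis or the column, and the companion is TOMM34, a lysate co-chaperone that binds this presequence and helps import. I could end up with faint mature bands and blame sluggish cleavage for poor delivery. Crosslinking can rescue the granule protein, but my precursor must shed its helpers to enter.

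So I'll use the translation itself. Precipitation plus urea lowers import with the strong Oxa1 presequence, probably by stripping off targeting factors. I'll prewarm each strain's mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH, then add undiluted lysate last, mixing immediately.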